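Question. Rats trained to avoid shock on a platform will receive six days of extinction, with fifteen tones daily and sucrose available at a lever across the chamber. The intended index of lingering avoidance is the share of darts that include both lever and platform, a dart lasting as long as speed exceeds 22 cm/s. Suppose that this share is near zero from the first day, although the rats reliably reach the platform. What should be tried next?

Model answer. The index demands that an event contain two endpoints, while its definition admits only moments of high activity. Those requirements conflict whenever a process starts and finishes quietly, since the quiet moments never qualify.

A rat is slowest on leaving the lever and on settling at the platform. One or both places will often lie outside the dart, and a real escape will be filed under one zone or none. The index is pushed towards zero, where it has no room to show extinction. Abandoning it could mean losing a real decline in escapes.

The next step is to classify the movement that contains each dart, since the dart alone may be only its fastest fragment. Merge detections less than 0.8 s apart, take an extra second of track on either side, and reassign the zones. Count an escape only when the lever precedes the platform, because a return for sucrose also touches both. Confirm on video that the margins reach the start and finish, then plot the share across the six days under the old and new labels. Repeat with margins of 0.5 s and 2 s to see whether any decline depends on the window.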